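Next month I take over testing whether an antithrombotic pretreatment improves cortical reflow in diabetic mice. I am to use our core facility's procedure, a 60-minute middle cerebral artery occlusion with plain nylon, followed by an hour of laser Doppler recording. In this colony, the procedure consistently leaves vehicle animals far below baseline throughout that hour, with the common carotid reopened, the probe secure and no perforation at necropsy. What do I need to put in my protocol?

My first question is whether the controls leave anything for a drug to improve. That can fail in young male C57BL/6 mice, where flow returns by itself to around 85% of baseline after an hour with bare nylon. There I would coat the filament with collagen to pull recovery down to about a third.

Our vehicle animals already stay low, and they do so consistently. The obvious artifacts are accounted for, because the carotid is open, the vessel is intact and the probe hasn't moved. I have the room I need. Collagen roughly doubles infarct volume in the mice where it is established, and I have no reason to risk a harsher stroke in these.

My protocol can follow the usual steps.

1. I'll randomize mice to drug or concurrent vehicle and have someone else code the syringes.

2. I'll keep the facility's filament, anesthesia and temperature control, and give the pretreatment at a fixed interval before surgery.

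3. I'll record a steady baseline and accept an occlusion only when flow falls under 20% of it.

4. At 60 minutes I'll withdraw the filament, reopen the carotid, and record for another hour.

5. I'll continue checking every animal for probe movement and perforation, using identical exclusion rules for both groups.

6. I'll compare recovery as a percentage of baseline and report the difference with a confidence interval, along with any deaths.

The low control flow doesn't tell me why reflow is poor or whether this drug can help. To describe any improvement as antithrombotic, I'll need to find cerebral thrombi in vehicle mice and fewer in treated mice. I'll add brain collection to the schedule and book the surgeries with our existing plain filament.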